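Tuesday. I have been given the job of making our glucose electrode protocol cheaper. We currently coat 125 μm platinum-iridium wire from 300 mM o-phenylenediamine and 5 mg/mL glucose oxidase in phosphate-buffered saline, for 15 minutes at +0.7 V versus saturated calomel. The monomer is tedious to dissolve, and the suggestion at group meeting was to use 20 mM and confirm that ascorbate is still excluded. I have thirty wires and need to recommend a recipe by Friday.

The proposed test would almost certainly pass, and that bothers me. This polymer seals at just a few millimolar, so exclusion says nothing about how much working enzyme is inside. Heavy dilution can cut glucose sensitivity by a factor of tens. It is tempting to think that fifteen times more enzyme per monomer must help, but loading need not follow that ratio.

The enzyme is the better place to save. With monomer left at 300 mM, I expect 1 mg/mL to work about as well as 5. Still, the support for all this is narrow and other labs' findings vary, so I need to see it on our wire.

I will make six groups of five. One gets the current recipe. Two keep 5 mg/mL enzyme and step the monomer down to 100 and 20 mM. One gets 300 mM with 1 mg/mL, and the last two repeat those amounts in distilled water, with one prepared on another day to check reproducibility. Water should seal more slowly and may lower interference, so I will not reject it for a sluggish deposition trace.

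Before coating, I need bare ascorbate currents. Afterward, I will take glucose nearly to saturation and fit J = Jmax/(1 + KM/[glucose]) to the current densities, reporting Jmax/KM as sensitivity. A collapsed Jmax would suggest lost enzyme, while a larger KM would suggest poorer access. Each wire also gets a peroxide calibration, since a glucose slope far below 2% of the peroxide slope would place the fault with the enzyme.

I expect coated-to-bare ascorbate ratios of 0.1–0.3% at 1 mM, and I will add 0.2 mM in case the order changes. My recommendation will rest on the lowest ascorbate current relative to glucose current, at 1 mM each. Unless a diluted group matches the controls on glucose, the monomer stays where it is. Shelf life will need a separate test.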